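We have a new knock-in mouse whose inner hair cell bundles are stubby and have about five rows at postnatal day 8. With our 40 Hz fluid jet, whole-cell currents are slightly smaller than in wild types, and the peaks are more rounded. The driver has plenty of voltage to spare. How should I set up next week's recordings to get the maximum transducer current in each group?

Leave that spare voltage alone. Bundles like yours can come apart under a stronger sinusoid before all their channels open, so both gentle and forceful stimulation can underestimate the maximum.

Increase the drive only until the current levels off, staying below anything that separates rows. At that amplitude, play five cycles, a sustained push toward the tallest row, and five identical cycles. Begin with a 100 ms push at roughly a quarter of the peak drive, and enlarge it carefully until the second response grows no further. Use pilot cells to decide whether to hold the push through the second burst, then keep that timing throughout. If you hold it, verify that the channels still close on each cycle.

Report both mean peak-to-peak currents and their ratio, second over first. A ratio exceeding one points to current that oscillation alone missed. Use the largest reproducible response, calling it a lower bound if unsaturated, and exclude sweeps after splitting or lasting current loss.

This approach has had little validation, so confirm that any gain vanishes without the push.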